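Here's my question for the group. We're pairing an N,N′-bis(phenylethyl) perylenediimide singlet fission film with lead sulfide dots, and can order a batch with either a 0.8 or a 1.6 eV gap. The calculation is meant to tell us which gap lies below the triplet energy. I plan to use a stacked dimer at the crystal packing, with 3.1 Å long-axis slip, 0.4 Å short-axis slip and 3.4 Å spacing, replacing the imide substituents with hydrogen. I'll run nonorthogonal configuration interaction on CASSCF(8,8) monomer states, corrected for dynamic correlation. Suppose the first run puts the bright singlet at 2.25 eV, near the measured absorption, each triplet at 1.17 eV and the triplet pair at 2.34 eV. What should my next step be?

Your triplet at 1.17 eV sits 0.37 eV above the smaller gap and 0.43 eV below the larger one. That points to the 0.8 eV dots, so what matters is whether any plausible error could move the triplet by about 0.4 eV.

If that purchase proved mistaken, I would first suspect an imbalance in dynamic correlation between the singlet and triplet. Matching the absorption would not exclude this, since errors can cancel for one state and not another. However, the lowest perylenediimide triplet is dominated by a simple HOMO to LUMO excitation, which your active space should describe well. An error of 0.1 or 0.2 eV is believable, but twice that would be surprising.

The film's own behaviour also helps. A triplet above 1.6 eV would put the pair above 3.2 eV, nearly an electronvolt beyond the singlet, which is incompatible with ordinary fission from that state. And if the triplet were actually below 0.8 eV, the larger gap would be an even worse choice.

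Replacing the imide substituents with hydrogen should matter little, because the frontier orbitals have nodes at those nitrogens and you have retained the packing that the substituents impose. Using only a dimer affects the bright and charge-transfer states much more than a localized triplet. Nor is a pair energy of twice the triplet suspicious, as weakly interacting triplets should give just that. The 0.09 eV uphill step for fission is within the likely error and would matter for predicting rates, but it does not affect this choice.

Your next step is to order the 0.8 eV batch, without further calculations. I am very confident that it is the only one of the two with a gap below the triplet. How efficiently triplets reach the dots remains open, because that also depends on the ligands and the interface, which a better dimer calculation would not resolve.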